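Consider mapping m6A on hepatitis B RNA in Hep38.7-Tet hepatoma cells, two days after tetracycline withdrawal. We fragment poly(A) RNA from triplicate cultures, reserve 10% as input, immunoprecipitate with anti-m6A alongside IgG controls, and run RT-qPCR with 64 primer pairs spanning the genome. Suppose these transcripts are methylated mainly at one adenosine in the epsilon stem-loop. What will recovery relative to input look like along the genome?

The antibody recovers any fragment carrying the methylated adenosine, and a primer pair detects that fragment only if its whole amplicon lies within it. Sixty-four pairs across 3.2 kb give one measurement about every 50 nucleotides. With typical fragments of roughly 100–200 nucleotides, one site should enrich a few neighbouring amplicons, with recovery falling away over about a fragment length. Overlapping viral transcripts make some regions more abundant than others, but division by input accounts for this, once the 10% aliquot is scaled to the amount immunoprecipitated.

One possible complication is that epsilon occurs twice in pregenomic RNA, at its 5′ and 3′ ends, and once near the 3′ end of the subgenomic RNAs. Both copies come from the same stretch of the circular genome, so they do not create separate genomic peaks. Primers within the repeat report their pooled recovery. Unequal methylation of the copies, or a 3′ bias from poly(A) selection, could alter the height and shoulders of the peak but would barely move it.

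Tetracycline-controlled transcription in hepatoma cells might also give a different pattern from natural liver infection. That limits extrapolation, but has no bearing on this prediction, because the site is stipulated for the transcripts being measured.

Recovery should therefore show one dominant peak over epsilon, around nucleotides 1850–1910 in conventional numbering, spread across a few adjacent primer pairs and well above IgG. Elsewhere it should lie near background. If the data are drawn along linear pregenomic RNA, that same peak appears at both ends, which does not by itself show that both copies are methylated. The profile locates the modification to the epsilon region, at roughly fragment-length resolution, without identifying the individual adenosine.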